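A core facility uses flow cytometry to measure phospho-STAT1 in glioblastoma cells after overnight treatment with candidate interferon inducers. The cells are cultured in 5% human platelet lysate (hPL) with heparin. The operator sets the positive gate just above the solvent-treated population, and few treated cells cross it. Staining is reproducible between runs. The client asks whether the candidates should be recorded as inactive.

First move the cells into 10% fetal bovine serum (FBS) and compare their unstimulated signal with that of cells kept in hPL.

**Question 1. Why is the existing solvent control insufficient?**

The lysate can activate type I interferon signalling in glioblastoma cells, including STAT1 phosphorylation. A gate placed above already stimulated cells labels their activation as negative and may hide a further response. Primed cells might also overreact to some candidates. Controls grown only in hPL expose neither bias, and reducing it to 2.5% does not remove the signalling.

**Question 2. How should the comparison be run?**

Thaw cells in their usual medium. At the first passage, split them into hPL and heparin-free FBS. Allow two or three passages as a starting guess, because the time needed for activation to fade is unknown. Seed hPL, FBS, and FBS-plus-heparin groups at equal density and harvest at the assay time, using three independent cultures.

Apply identical instrument settings and one gate, set on the FBS vehicle, and compare median fluorescence too. Confirm by blotting phospho-STAT1, total STAT1 and a loading control. Measure IFN-β and MxA mRNA, calculating 2^(−ΔΔCt) against the FBS vehicle. Separate gates or calibrators for each medium would erase the difference being sought.

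**Question 3. When can the candidates be judged?**

The FBS baseline must be low and stable across passages. Added interferon must raise phospho-STAT1 and MxA, and transfected poly(I:C) must induce IFN-β. If the baseline stays high, adapt for longer or obtain stock never grown in hPL. Then bank the cells and retest in one FBS lot with matched solvent.

The evidence for lysate activation is narrow, and its effect on screens is inferred. Equally low baselines and similar responses would justify keeping hPL. If it is otherwise unavoidable, use early passages and confirm hits without it.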